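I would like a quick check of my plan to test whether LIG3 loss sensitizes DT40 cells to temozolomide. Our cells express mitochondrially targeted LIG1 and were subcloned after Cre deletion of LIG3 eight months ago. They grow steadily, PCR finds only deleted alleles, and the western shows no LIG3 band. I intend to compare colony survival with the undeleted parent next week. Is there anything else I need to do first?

You can go ahead with the colony assay. Extra timing work is needed in the first days after inducing LIG3 deletion, when activity can collapse while the band lingers and apoptosis approaches. In that setting, plasmid joining by whole-cell extracts identifies the usable days. Findings on that lag differ between labs, so compare activity with the blot yourself if you ever return to fresh inductions.

Your clones lost the gene eight months ago. Any original enzyme has long since been diluted away, and mitochondrial LIG1 keeps the cells alive. There is no depletion window to catch, and your PCR and western can be taken at face value.

Plate exponentially growing cells in methylcellulose across a range of temozolomide doses, including vehicle alone. Use the parent carrying the same LIG1 construct, and include two independent null clones if you have them. Calculate surviving fraction as treated plating efficiency divided by that line's vehicle plating efficiency. Repeat on separate days, compare the curves, and test any sensitivity by restoring LIG3.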